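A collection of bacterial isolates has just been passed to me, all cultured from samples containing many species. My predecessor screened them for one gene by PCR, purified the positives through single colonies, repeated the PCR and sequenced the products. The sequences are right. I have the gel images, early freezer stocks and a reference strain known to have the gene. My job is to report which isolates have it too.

What do these records establish? They show that the sequence was in each tube, but they don't tell me whether it was in the isolate's genome. Endpoint PCR can detect template a thousand to millions of times scarcer than a carrier would supply, and such traces can outlast five single-colony passages. More streaking won't settle this. I need a quantity.

I'll extract DNA from early pure cultures and run replicate qPCRs on equal inputs for the target and a single-copy chromosomal gene. The reference strain, a noncarrier and an extraction blank go alongside. After checking melting curves, I'll get each assay's E = 10^(−1/slope) from Cq against log10 template.

Then R = E_target^ΔCq_target / E_chromosomal^ΔCq_chromosomal, with each ΔCq being the reference strain's Cq minus the isolate's. Values near 1 support carriage, and those around 0.001 or below get reported as traces. Intermediate ones need several colonies tested separately.

These boundaries rest on little evidence, so I'll see how my own log R values cluster and sequence the genomes of representative and doubtful isolates.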